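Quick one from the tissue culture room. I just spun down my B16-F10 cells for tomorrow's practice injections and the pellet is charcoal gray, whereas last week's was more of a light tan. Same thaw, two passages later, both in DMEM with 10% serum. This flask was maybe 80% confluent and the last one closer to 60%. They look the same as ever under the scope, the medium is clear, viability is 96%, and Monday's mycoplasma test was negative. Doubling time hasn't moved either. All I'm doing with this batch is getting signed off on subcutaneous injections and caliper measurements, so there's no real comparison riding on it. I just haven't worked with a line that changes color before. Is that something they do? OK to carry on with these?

Yes, that's normal for B16-F10, and you're fine to carry on. They're melanoma cells that make melanin, so pellets range from tan to nearly black. Pigment tends to build as cultures get denser and the medium ages, and DMEM encourages it because it's rich in tyrosine. Going from 60% to 80% confluence could easily explain the change.

For tomorrow, harvest shortly before injecting, wash out the serum and keep the cells on ice in PBS or HBSS. A typical dose is 100,000 to 500,000 cells in 100 µL, but follow your protocol, and remix before loading each syringe. If the pellet you just spun is meant for tomorrow, replate it in complete medium overnight. Expect dark, palpable tumors in roughly one to two weeks, and go gently with the calipers because they're soft.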